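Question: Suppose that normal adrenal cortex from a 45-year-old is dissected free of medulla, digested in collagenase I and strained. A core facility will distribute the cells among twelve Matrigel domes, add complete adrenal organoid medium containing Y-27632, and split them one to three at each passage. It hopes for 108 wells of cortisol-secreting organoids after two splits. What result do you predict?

Model answer: Overgrowth by medullary cells might come to mind, but the medulla is removed beforehand.

The arithmetic assumes that scattered, immobilised cells will each keep producing progeny. Stem cells can do this. Cells with a small reserve of divisions tend to make organoids by clumping, for which a gel is probably an obstacle.

Adult cortical cells belong to the clumping kind. I predict adherent growth and loss of most cells at passaging, leaving the facility far short of its target, with each split diluting a shrinking population.

The facility needs suspension culture without matrix, in which these cells assemble into organoids and expand rapidly until about passage three. It should apply 1.6% Pluronic F-127 to 24-well plates for two hours, follow with two PBS washes, and seed about 30,000 cells per well. Aggregates must be retained at the three-day feeds. Split ratios should follow this donor's measured expansion, with more starting wells if the target requires them.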